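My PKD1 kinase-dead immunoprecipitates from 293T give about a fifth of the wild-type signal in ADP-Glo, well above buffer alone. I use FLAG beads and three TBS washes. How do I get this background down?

The likeliest source is ATPases and kinases riding along on the beads. ADP-Glo counts ADP from any source, and three TBS washes leave plenty of chaperones behind. I'd wash harder and then elute.

Wash three times for five minutes in cold TBS with 500 mM NaCl and 0.5 to 1% Triton X-100, then twice in kinase buffer, moving to a fresh tube for the last wash. Elute with 150 µg/ml 3xFLAG peptide for 30 to 60 minutes at 4°C, leaving bead-bound contaminants behind. Check that wild type keeps its activity, and match inputs by blot.

To locate the background, run wild type, kinase-dead and an empty-vector IP, each with and without peptide substrate and with and without 1 µM CRT0066101, a PKD inhibitor.

- If empty vector is as high as kinase-dead, the activity is binding the resin. Elution should help most, along with preclearing on plain agarose and using fewer beads.
- If kinase-dead exceeds empty vector without needing substrate and ignores the inhibitor, suspect bound chaperones. Add two ten-minute room-temperature washes with 2 mM ATP and 10 mM MgCl2 to release HSP70, then wash thoroughly, since leftover nucleotide affects the assay.
- If the signal needs substrate and falls with the inhibitor, it is probably endogenous PKD dimerizing with your construct, or residual mutant activity. Confirm the sequence and try a second inactive mutant, such as D727A in human PKD1. Washing may not remove this component.

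Use the kit's ultrapure ATP, and titrate enzyme and time to keep wild type below roughly 10 to 20% conversion. If wild type has plateaued, the mutant will look artificially high, and using less enzyme may fix much of the problem.

The empty-vector IP is your proper blank, and if kinase-dead matches it, you can subtract it and proceed. If the background persists, measure radiolabeled phosphate transfer to syntide-2 on phosphocellulose paper, which doesn't register simple ATP hydrolysis.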